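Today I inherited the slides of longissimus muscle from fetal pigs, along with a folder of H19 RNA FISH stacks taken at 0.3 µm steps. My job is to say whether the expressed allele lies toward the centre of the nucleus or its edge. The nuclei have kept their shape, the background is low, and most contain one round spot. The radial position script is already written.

I need to see the H19 DNA alongside those spots before running anything. In this tissue, I should expect most single H19 spots, roughly three in four, to lie away from both loci.

On spare material I will develop the RNA with tyramide, denature, and add a contrasting locus probe. In nuclei with two DNA signals, I will count spots within about 1 µm of either in 3D. If many miss, I will drop H19 as the tag, since even the nearer allele may not be the source. The existing folder supports statements about RNA position only.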